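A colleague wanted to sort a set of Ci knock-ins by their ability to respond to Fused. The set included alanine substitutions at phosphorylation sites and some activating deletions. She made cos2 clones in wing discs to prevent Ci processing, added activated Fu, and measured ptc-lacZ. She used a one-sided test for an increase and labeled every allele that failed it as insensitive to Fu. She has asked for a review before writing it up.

Map each allele's lost Fu sites first, including S218, S286/T294, S1230 and S1382, and retest with Cos2 present. When Cos2 is absent, intact Ci still responds strongly, but loss of a site cluster leaves Fu ineffective or inhibitory. Even activating deletions behave this way, although they can respond vigorously with Cos2. Her labels may therefore describe the background she chose, and her test cannot detect decreases.

She should compare smo clones with smo cos2 clones, each with and without activated Fu, using each knock-in as the sole Ci source beside dose-matched wild type. She should divide clone intensity by same-experiment wild-type border intensity, subtract the value without Fu from the value with it, and test two-sided. A wild-type rise without Cos2 verifies the kinase. Staining full-length Ci and anterior Engrailed will check abundance and saturation.

An allele should be called insensitive only after also comparing its border with and without Fu kinase activity. The inhibition has limited support and no established cause, so she should confirm it in these matched clones and follow deletions with point mutants.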